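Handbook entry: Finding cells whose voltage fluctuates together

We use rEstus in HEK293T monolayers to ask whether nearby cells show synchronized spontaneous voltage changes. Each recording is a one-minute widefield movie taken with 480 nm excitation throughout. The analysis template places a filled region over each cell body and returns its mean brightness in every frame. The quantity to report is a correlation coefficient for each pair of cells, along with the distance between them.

1. Confirm the excitation wavelength. Absolute F480/F400 measurements need membrane-only regions because internal sensor can shine at 400 nm and imitate depolarization. These movies have no 400 nm denominator, so keep the filled regions.
2. Exclude neighboring membranes, since shared light creates false synchrony.
3. Drop roughly the first second, while photoswitching settles.
4. Subtract background and calculate ΔF/F = (F − F0)/F0, where F0 is the cell's baseline, to express relative changes.
5. Correlate the traces pairwise. Steady internal fluorescence reduces their fractional amplitude without altering their timing.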